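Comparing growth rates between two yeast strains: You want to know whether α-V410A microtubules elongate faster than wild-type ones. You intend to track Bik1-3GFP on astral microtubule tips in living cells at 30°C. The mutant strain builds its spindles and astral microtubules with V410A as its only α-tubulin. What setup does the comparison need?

A growth rate can be measured only under conditions where the tubulin forms trackable, elongating microtubules. With purified protein on seeds, an active, assembly-favoring mutant can fail that requirement at wild-type concentrations, which calls for a dilution series and possibly a blend with wild type. Here the mutant already builds the microtubules you will follow, inside cells, so neither step applies.

Image both strains under identical conditions and at the same cell-cycle stage. Fit length against time for each growth phase, and compare the strains' rates directly.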